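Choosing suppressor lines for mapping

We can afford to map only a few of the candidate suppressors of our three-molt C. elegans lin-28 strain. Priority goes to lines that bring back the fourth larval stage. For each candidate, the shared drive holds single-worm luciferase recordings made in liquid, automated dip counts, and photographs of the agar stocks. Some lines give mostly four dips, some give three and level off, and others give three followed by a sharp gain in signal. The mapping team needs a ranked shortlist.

Rank lines on attempted molts as well as completed ones. A sharp gain where the fourth dip should be can mean that molting was restored but the pharyngeal cuticle was not shed. This can affect much of a line, so ranking on automated counts could discard a real suppressor.

1. Reopen the recordings. Distinguish ordinary dips, a clean end to molting, gains that displace a dip, gains after a finished dip, and unfinished dips. Hold lines with displaced or unfinished dips for inspection, as both may conceal a molt. Gains after the final molt suggest bursting.

2. Assign molt numbers by sequence in each worm. A slow line's third molt can otherwise be credited as a restored fourth.

3. Rerun the held lines, stop after the gain, and collect worms with their well identities, including normally tracing siblings. The stock photographs cannot replace this step, because shedding may fail only in liquid.

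4. View heads and vulvas with Nomarski optics. Cuticle still connected through the mouth plug, sometimes with the pharynx partly pulled out, identifies failed shedding. Vulval extrusion identifies bursting. Retained late embryos count against immediate death, but may reflect starvation and do not prove a vulval fault. Check every held line, since the anatomical evidence is limited to lin-28; lin-46 and the brightness itself remains unexplained.

5. Calculate two fractions for each line: worms attempting a fourth molt divided by worms scored, and worms completing it divided by worms scored. Confirmed shedding failures enter only the first numerator and represent partial suppression.

6. Defer rejection of lines that truly burst, whose counts are lower bounds. Compare cdk-1 RNAi, which blocks vulva formation, with empty vector to see whether more molts emerge.

7. Order the shortlist by the attempted fraction, since it reflects restoration of the program. Supply the completed fraction and culture conditions too, so the mappers score the same phenotype.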